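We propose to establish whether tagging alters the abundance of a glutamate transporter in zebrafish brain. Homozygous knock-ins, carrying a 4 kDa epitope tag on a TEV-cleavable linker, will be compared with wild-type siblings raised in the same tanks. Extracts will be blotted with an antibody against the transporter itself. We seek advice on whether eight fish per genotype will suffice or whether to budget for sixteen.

Tank effects would be the standard objection, but shared housing answers it. My concern is that the groups differ in the analyte's structure as well as, possibly, its quantity. Any resulting difference in detection recurs in every animal, so replication just makes the wrong answer more convincing.

In mouse GluA2, a small tag produces a smeared band and a significant apparent deficit despite normal abundance, for unknown reasons. That evidence covers one protein, so here it is only a suspicion, but sixteen fish could lend great confidence to a false loss of transporter.

Settle this before fixing the numbers. Prepare pilot extracts from both genotypes without SDS, heating or cysteine-alkylating inhibitors, and incubate paired aliquots with and without TEV. Confirm complete tag removal and blot them together. A deficit caused by detection should disappear on cleavage. Size the study from the variation between fish in the cleaved lanes, budget two lanes per fish, and judge abundance from the cleaved ones.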